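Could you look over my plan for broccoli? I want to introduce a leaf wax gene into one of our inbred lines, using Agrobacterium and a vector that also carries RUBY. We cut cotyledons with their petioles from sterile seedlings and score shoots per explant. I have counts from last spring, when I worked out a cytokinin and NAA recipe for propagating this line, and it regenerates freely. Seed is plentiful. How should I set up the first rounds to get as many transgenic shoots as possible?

Start with two pilots, because your propagation counts probably overstate what you will get. In the related Chinese cabbage, infection alone can cost about half the shoots.

First, try tenoxicam on the donor seedlings. It dampens plant immunity, which makes adding it with the bacteria tempting. In Chinese cabbage, however, it belongs in the germination medium, where it gives roughly 40% more shoots after infection. Later application brings no benefit. The evidence is thin, and the compound does not help every Brassica, so check the timing in broccoli. Give 50 µM at germination only, co-cultivation only or shoot induction only, with matching solvent controls. Aim for three replicates of 50 explants each, and include uninfected explants to see what infection costs.

Second, retune NAA on inoculated explants, which may need more than your propagation recipe supplies. Keep cytokinin fixed and compare your present NAA level with several higher ones.

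Borrow these cabbage settings as a starting point.

1. Germinate sterilised seed, including tenoxicam for the germination group.
2. Cut the cotyledons and dip the petioles for about two seconds in Agrobacterium at an OD600 of 0.2.
3. Co-cultivate in darkness for three days at 23 °C.
4. Move the explants to shoot medium with cytokinin, NAA, silver nitrate and an antibiotic against Agrobacterium. Keep about ten per plate at 25 °C with 14 hours of light.
5. Leave out kanamycin and hygromycin, which depress regeneration further. RUBY lets you pick positives by their red colour.
6. Count total and red shoots at 25–30 days, and divide each count by the number of explants. Root and genotype the red ones.

Record each shoot's parent explant, since neighbours may share an event. Keep the seedling treatment if it helps your line, but count independent plants before assuming that extra shoots mean extra lines.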